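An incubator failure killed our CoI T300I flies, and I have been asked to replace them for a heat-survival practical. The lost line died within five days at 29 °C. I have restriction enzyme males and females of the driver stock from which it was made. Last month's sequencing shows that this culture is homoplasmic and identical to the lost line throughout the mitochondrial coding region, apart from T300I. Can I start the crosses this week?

I should go ahead, crossing the driver females to the enzyme males as usual. A remade T300I can turn out healthy when a different maternal lineage supplies CoIII proline 109 in place of the leucine needed for lethality. Here, my mothers come from the original lineage, and their current sequence matches the lethal line at every other coding position. That concern does not apply, so I need no further donor search. I will recover homoplasmic mutants, keep the driver as a control, and expect death within five days in my routine trial at 29 °C.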